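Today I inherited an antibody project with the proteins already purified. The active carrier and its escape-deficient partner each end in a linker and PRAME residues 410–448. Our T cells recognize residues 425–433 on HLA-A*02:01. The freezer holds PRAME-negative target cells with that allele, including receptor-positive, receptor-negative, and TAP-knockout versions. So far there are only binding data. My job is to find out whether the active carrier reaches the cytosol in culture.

First I want to know where the protein ends relative to the epitope. A fusion that terminates at the C-terminal anchor can occupy surface MHC-I from the medium, activating T cells without any delivery. That would call for recloning with a native tail of at least seven residues, ideally 13–16.

This epitope ends at 433 and the cargo ends at 448, leaving 15 native residues downstream. There are also 15 upstream. The anchor is internal and must be released by cleavage, so I can use these proteins as supplied and run the ordinary assay.

1. I will treat receptor-positive targets with 0.2–1 µM fusion for 18 hours at 37 °C. Untreated targets will set the baseline, and targets pulsed with minimal peptide will confirm that the T cells respond.
2. I will include the routine cold control, 3 hours at 4 °C, which I expect to be negative.
3. Alongside those wells, I will test the escape-deficient partner on receptor-positive cells and the active carrier on receptor-negative cells. Both should stay near baseline.
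4. I will dose the TAP knockout too, expecting much weaker presentation than in its parent line.
5. I will wash all targets, add equal numbers of T cells, and measure interferon-gamma in replicate wells.
6. If the active carrier is positive, I will repeat with separate inhibitors of the proteasome, ERAP1, and ER-to-Golgi traffic. Each should remove nearly all activation but leave the peptide-pulsed response intact. A partial effect would suggest more than one route. I will stay with cytokine measurements because toxic drugs confound lysis.

If that pattern holds, I will report cytosolic delivery. Flank lengths have been worked out for only one epitope, so a blank result could reflect poor processing as well as poor escape. Nothing in this design calls for new cloning now, and I can thaw the cells.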